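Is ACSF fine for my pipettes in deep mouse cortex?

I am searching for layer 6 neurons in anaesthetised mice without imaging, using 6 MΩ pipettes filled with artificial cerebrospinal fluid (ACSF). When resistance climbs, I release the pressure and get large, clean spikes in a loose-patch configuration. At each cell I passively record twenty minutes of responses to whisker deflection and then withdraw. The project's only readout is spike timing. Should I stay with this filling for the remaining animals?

Best answer: Yes, ACSF is a standard filling for loose-patch recording, and you should carry on with it.

A very similar search is used to electroporate plasmid into single mouse neurons, and for that job you would choose potassium gluconate internal solution. ACSF can find those cells perfectly well while failing to label them. One untested explanation is that a sodium-rich solution upsets ion gradients once the pulses have made the membrane permeable.

You are only listening to spikes. The membrane stays intact, nothing has to enter the cell, and you need no expression afterwards. A solution resembling extracellular fluid suits that arrangement, whereas potassium-rich solution leaking from the tip could depolarise nearby neurons and alter the firing you want to measure.

Continue to filter your ACSF, use low positive pressure while searching, and release it on contact. Let firing settle before starting the whisker stimuli. Monitor resistance and spike shape throughout, and discard recordings with signs of injury, such as a sudden sustained burst accompanied by broadening spikes.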